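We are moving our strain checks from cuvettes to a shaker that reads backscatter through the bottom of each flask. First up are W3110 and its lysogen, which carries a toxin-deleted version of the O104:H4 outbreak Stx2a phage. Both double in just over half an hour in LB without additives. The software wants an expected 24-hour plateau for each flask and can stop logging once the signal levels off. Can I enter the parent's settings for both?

Turn off the automatic stop, and allow for a peak followed by a fall. K-12 lysogens of this phage or a close relative can keep pace in LB, then drop early in stationary phase to roughly 10-30% of the parent's final OD. The prophage apparently induces unaided, so equal doubling times cannot predict equal plateaus.

Your derivative probably does this too if its induction and lysis genes are intact, but that is untested, and flask aeration may change the outcome. The forecast does not cover all Stx2a phages, as uninduced 933W lysogens can release none detectable.

Calibrate backscatter against OD, log a 24-hour pilot and measure uninduced phage release. Report doubling time, peak, final value and 1 − final/peak.

In each medium, run qPCR on the exponential starter and final whole culture. With ΔCt = Ct(phage gene) − Ct(chromosomal reference), the fold increase is 2^−(ΔCt final − ΔCt starter). A falling signal with a large increase supports induction over a purely metabolic explanation. Check survivors for the prophage by colony PCR, then set the software limits from your pilot.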